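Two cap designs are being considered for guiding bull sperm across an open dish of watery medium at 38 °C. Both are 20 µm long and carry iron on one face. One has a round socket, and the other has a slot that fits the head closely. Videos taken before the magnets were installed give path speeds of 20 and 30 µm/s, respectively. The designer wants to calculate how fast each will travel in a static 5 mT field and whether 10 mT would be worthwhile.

Begin with what produces a track. The tail beats f times per second, and each beat advances the cap a distance d, so v = fd.

If the tail were a fixed motor, the cap would reduce d through drag and the field would merely choose the heading. In reality, both terms respond to how the head is held. Socket shape mainly affects f, with a locked head beating faster than one free to roll. The field mainly affects d, recovering much of the roughly one half lost to cap drag.

For a given design, frequency therefore cancels:

v_on/v_off = d_on/d_off ≈ 1.6.

The estimates are thus 32 µm/s for the round socket and 48 µm/s for the slot. Expect little extra at 10 mT.

A simulation with a prescribed beat cannot supply this factor. Suppressing yaw, the head's side-to-side rotation, adds only a few percent in such a model, and suppressing roll adds almost nothing. The remainder probably comes from a changed waveform. That explanation is inferred and the evidence for the factor is limited, so measure each term:

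1. Record both designs with the field off and on, for three seconds at about 500 frames per second.
2. Smooth positions over about 0.1 seconds, then divide path length by time to obtain v.
3. Extract f from flagellar curvature. Alternatively, subtract a moving average from the cap angle and locate the spectral peak, which also gives yaw amplitude.
4. Calculate d = v/f, and compare f and d separately between conditions.
5. Switch the field while tracking one swimmer to confirm reversibility. Watch empty caps too, since magnetic pulling would add a drift term to v.
6. Calculate crossing time as distance divided by velocity along the intended direction, since a helical path covers extra ground.

Repeat the calibration if the species, viscosity, confinement, cap or field strength changes.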